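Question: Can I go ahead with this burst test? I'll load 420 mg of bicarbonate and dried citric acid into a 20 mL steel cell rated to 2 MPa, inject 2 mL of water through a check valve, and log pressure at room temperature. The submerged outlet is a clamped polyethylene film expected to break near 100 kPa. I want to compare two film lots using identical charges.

Best answer: People will ask about overpressure, but that charge can produce only a few hundred kilopascals in your cell, far below its rating. More interesting is the thin barrier sitting in water as gas builds up. If soaking saps a barrier's strength, anything that slows the gas lowers the reading. In lacquered gelatin capsules, drying the acid removes water needed for a brisk reaction and more than halves the burst pressure, probably for this reason.

That explanation requires an outlet that water weakens. Yours is polyethylene, which absorbs almost none and will neither swell nor dissolve during the test. Extra time underwater gives it no such handicap, so there is nothing to shield and no reason to change acids. Run both lots as written, with the dried citric acid.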